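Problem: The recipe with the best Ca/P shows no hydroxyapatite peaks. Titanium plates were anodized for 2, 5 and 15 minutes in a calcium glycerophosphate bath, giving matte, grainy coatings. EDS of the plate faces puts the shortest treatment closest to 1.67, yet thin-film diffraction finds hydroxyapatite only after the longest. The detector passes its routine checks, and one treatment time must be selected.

Likely cause: Rough coatings measured face-on can read as much as about 0.5 above their cross-sections. The offset varies, so recalibration cannot restore the order.

Remedy: Polish resin-mounted cross-sections and record three or more line scans per recipe at 12 kV. Average calcium and phosphorus atomic percent across the outermost 2 µm, then divide calcium by phosphorus. Omit voids, resin and the titania-rich layer, using 0.5 µm for coatings about 1 µm thick. Support for this remedy is limited, so compare the new order with diffraction and report both sets of ratios.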